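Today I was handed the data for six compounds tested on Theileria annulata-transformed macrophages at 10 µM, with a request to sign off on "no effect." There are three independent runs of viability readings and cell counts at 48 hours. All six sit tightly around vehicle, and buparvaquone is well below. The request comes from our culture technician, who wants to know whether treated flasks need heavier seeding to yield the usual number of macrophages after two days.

Do I need parasite counts first? I would if anyone were calling these compounds inactive against Theileria, because host cells can grow normally despite a large drop in parasite load. But the technician is asking about macrophage yield, and that is exactly what was measured, over the same two days. Nothing here is standing in for the parasite.

The ordinary comparison with vehicle is enough. The runs agree, and buparvaquone shows that the assay detects reduced growth. I'll sign off on "no effect on host growth at 10 µM over 48 hours" and recommend the usual seeding density.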